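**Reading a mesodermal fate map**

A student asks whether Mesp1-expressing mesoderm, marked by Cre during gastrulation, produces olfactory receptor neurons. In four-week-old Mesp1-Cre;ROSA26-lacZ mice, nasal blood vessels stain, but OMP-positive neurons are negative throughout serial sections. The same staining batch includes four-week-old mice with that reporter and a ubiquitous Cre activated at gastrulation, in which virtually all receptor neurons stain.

Negatives mislead when a reporter cannot recombine at the relevant stage or stay expressed in the scored cells. Thus CAG-CAT-EGFP can miss olfactory neurons beside labelled cells with P0-Cre or Wnt1-Cre, while P0-Cre with ROSA26-lacZ detects some. Experience varies among laboratories, so consult your own controls.

Here the ubiquitous Cre animals establish both timely recombination and neuronal expression at four weeks. Another reporter would add little. Count as usual, report fractions per animal, and conclude that the Mesp1-Cre lineage makes no detectable contribution to these neurons.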